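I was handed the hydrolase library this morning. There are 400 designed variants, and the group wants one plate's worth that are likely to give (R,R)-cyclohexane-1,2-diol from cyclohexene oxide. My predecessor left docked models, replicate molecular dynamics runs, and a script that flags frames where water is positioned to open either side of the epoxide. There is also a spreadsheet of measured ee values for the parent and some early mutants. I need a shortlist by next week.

Can I rank on the flagged frames? That depends first on the substrate. If the epoxide carbons carried phenyls or similarly bulky groups, I would worry about late clashes and conjugation, which the simulated water never gets close enough to reveal. I would then need cluster DFT on both transition states. But cyclohexene oxide has just a small saturated ring. Nothing conjugates with the reacting carbons, and no large substituent hangs from them. Counting near-attack conformations is a reasonable screen, so I will use the existing runs.

I will keep the script's cutoffs fixed throughout and verify by eye which attack gives the (R,R)-diol. Calling those frames W and the opposing frames U, I get a predicted ee of (W − U)/(W + U). Working that out for each replicate will show me which estimates need more sampling, and the spreadsheet gives me a quick check on the signs.

Then I will fill the plate with variants that combine a consistent preference with plenty of reactive frames, leaving wells for the parent. Chiral GC will settle the final order.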